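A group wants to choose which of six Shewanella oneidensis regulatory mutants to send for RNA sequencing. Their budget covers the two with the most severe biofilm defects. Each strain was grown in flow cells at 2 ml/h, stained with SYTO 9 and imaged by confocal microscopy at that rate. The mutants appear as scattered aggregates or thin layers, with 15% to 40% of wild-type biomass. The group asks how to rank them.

A ranking depends on what contributes to each signal. Slow flow leaves settled cells beside attached ones, and SYTO 9 labels both, living or dead. Measured biomass is therefore M = A + L, where A is attached and L is loose. Writing the retained fraction as r = A/M gives A = rM.

Ranking by M is safe only if r is similar across strains. Suppose a mutant reads 40% of a firmly attached wild type but retains a tenth. Its real value is 4%, below that of a fully attached mutant reading 15%. More replicates would preserve the wrong order.

Since r has no established value, measure A directly before sequencing. Use spare wild-type channels to find a faster flow and duration that remove drifting cells and leave a stable, untorn biofilm. Flush every channel that way with complete medium at growth temperature, inspecting the same fields before and after. Restore growth flow, add SYTO 9 and propidium iodide, and rank by retained, viable biomass. Choose the lowest two after confirming that they grow planktonically.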